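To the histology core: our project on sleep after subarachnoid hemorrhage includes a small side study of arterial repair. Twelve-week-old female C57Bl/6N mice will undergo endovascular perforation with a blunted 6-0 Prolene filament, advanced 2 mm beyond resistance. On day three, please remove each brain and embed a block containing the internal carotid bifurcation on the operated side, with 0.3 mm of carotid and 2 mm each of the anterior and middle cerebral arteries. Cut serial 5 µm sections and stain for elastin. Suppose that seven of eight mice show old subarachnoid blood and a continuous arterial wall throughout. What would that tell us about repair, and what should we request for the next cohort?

Your filament travels up the internal carotid, enters the skull and passes the posterior branches before it reaches the bifurcation. Resistance tells the surgeon that the tip has met something, without identifying where. It could catch and puncture the carotid well short of the fork, and the extra 2 mm would then be traveled outside the vessel. Blood spreads through the basal cisterns, so finding it on day three confirms a bleed but does little to locate it.

Over those three days, a puncture should become plugged with platelets and fibrin and begin to attract cells. Endothelium might cover it, but an organized elastic lamina would not be rebuilt. A hole made by a filament roughly 0.1 mm wide should therefore still show interrupted elastin. Even after contraction it should span several 5 µm sections, so a complete series is unlikely to miss it seven times. Neither sex nor substrain plausibly explains seamless healing at that speed.

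Next we lift out the brain, which severs the carotid near the skull base. The proximal vessel stays with the skull, and an adherent plug may stay with it. Trimming then discards all but 0.3 mm of the remaining carotid. Your 2 mm lengths of the cerebral arteries cover a distal puncture reasonably well, but most of the approach is never examined. Simply asking for a longer stump would leave us trying to distinguish your perforation from our own dissection tears.

That result would not demonstrate repair. I am fairly confident it would mean the puncture lay outside the block, most likely in the more proximal carotid, although that location is unproven. For the next cohort, request perfusion fixation and decalcification with the brain left on the skull base, then serial elastin sections from the carotid's skull entry through both branches. Score repair only at an identified break in the elastic lamina.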